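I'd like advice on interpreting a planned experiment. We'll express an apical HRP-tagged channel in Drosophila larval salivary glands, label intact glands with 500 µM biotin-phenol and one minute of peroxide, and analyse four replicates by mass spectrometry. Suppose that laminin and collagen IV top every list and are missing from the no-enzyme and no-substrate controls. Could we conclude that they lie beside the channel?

Your inference runs from where a lasting mark is found to where it was produced, and any transport in between inflates the source's apparent reach. Citrus breeders face this when a resistant shoot tests positive for bacterial DNA that probably just came up from the infected rootstock.

Your supplier is HRP, and the possible recipient is the gland's basement membrane. You could end up reporting an apical pool of matrix proteins that doesn't exist. In ovarian follicle cells, these conditions label matrix micrometres from the bait most strongly, probably because radicals outnumber nearby targets. I'd suspect the same in glands.

So that result wouldn't establish proximity, and your controls would be clean either way. Before proteomics, co-stain channel and biotin from lumen to outer surface. If their peaks differ, reduce substrate through 50, 40, 20 and 10 µM, or shorten the reaction towards 15 seconds, until they align. Collect your samples under those conditions, and recalibrate for any other compartment or preparation.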